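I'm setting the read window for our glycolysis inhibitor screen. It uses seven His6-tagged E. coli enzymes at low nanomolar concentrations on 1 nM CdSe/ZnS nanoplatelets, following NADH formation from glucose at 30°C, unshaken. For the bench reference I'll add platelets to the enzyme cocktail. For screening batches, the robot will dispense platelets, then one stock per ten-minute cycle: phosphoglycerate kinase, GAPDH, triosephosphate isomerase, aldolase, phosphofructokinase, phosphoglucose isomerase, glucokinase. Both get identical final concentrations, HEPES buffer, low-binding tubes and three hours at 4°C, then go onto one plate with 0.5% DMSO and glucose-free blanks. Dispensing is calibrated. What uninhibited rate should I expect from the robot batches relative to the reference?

Your two preparations have the same composition, so any difference has to come from their history. The extra hour of dispensing could cost some activity, since dilute oligomers can dissociate, but both spend three hours cold in low-binding tubes, and I would expect little additional loss. Platelet absorbance near 340 nm is covered by the glucose-free blanks, and the DMSO is shared.

The platelets, however, do more than carry the enzymes. His6 tags bind the zinc-rich shell within minutes and exchange slowly, and every subunit has a tag. Phosphoglycerate kinase is a monomer, but GAPDH and phosphofructokinase are tetramers and the other four are dimers, so six of your enzymes can bridge platelets into clusters. At low nanomolar concentrations in an unshaken well, much of the flux probably depends on intermediates meeting the next enzyme before escaping those clusters.

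In the cocktail, all seven compete for bare surface together. On the robot, phosphoglycerate kinase takes space without bridging anything, and GAPDH then coats and crosslinks what remains. A small platelet holds perhaps a few tens of proteins, so at 1 nM the available surface is comparable to your enzyme load. Phosphofructokinase, phosphoglucose isomerase and glucokinase arrive last and risk being left on the outside or in solution, although they feed the whole pathway. Three hours at 4°C is unlikely to reshuffle proteins anchored by several tags.

I would therefore expect the robot batches to run slower, with a longer lag before NADH rises. Half the reference rate is a reasonable planning guess, though the gap could be severalfold, or small if surface is plentiful. I am fairly confident of the direction, though results on addition order differ between labs, and much less so of the size. Have the robot combine the seven stocks first and add platelets last, which should bring it close to the reference, and set the read window from an uninhibited batch made that way.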